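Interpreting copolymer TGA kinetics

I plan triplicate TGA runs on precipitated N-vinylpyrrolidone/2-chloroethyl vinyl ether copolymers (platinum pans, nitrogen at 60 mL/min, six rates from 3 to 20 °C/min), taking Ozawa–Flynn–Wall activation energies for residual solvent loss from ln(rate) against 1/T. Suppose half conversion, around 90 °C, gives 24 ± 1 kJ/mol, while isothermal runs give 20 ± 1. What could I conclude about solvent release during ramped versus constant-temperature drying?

Before giving a 4 kJ/mol gap a physical meaning, I want to know whether the two analyses would agree for an identical process. The isothermal value needs no temperature integral, whereas OFW uses Doyle's approximation, which takes the slope of ln(rate) against 1/T as −1.052E/R. That works when E/RT is roughly 20 to 60. Here, 20 kJ/mol at 363 K gives only about 6.6.

How much does that matter? At 6.6, the proper slope factor is about 1.27. A process with a true activation energy of 20 kJ/mol would therefore be reported as roughly 20 × 1.27/1.052, or 24 kJ/mol. That is the whole gap, and because the bias is systematic, triplicates and six heating rates would reproduce it faithfully.

I also wonder about the start of the ramp. The usual integral assumes a negligible rate at the starting temperature, but with such a low barrier, solvent leaves at 25 °C at roughly a quarter of its 90 °C rate. This could shift the estimate by a few more kJ/mol, and any loss during the initial purge changes what half conversion means. I would therefore recalculate from the raw curves rather than just apply a correction factor.

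I could not conclude that solvent release differs between ramped and constant-temperature drying. The two values are consistent with one apparent activation energy near 20 kJ/mol, inflated by OFW, although that does not prove a shared mechanism. I would reanalyse the ramps with Friedman's differential method or Vyazovkin's numerical integration from the actual starting temperature, defining conversion identically in both sets. Then I would check whether those kinetics predict the isothermal mass-loss curves. Only a discrepancy surviving that test would justify invoking different drying behaviour.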